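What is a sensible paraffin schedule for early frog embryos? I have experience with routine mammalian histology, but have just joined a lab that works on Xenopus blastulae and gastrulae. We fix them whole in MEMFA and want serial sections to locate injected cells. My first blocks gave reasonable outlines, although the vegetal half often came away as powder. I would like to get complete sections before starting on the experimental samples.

The natural first move is to cut xylene to half an hour or less, since the embryos are small and long clearing is known to make tissue brittle. For these yolky stages, go the other way and **leave them in xylene overnight**.

Powdery yolk need not mean overclearing. Packed yolk may exchange solvents slowly, retaining alcohol that keeps the wax out. Use this schedule:

1. Fix in MEMFA for at least an hour.
2. Hold in 70% ethanol for 24 hours.
3. Give an hour in absolute ethanol and another in absolute isopropanol.
4. Clear in pure xylene for 12–16 hours at room temperature.
5. Infiltrate with paraffin at 65°C for one hour, embed, and section at 8–10 μm.

This advice comes from one laboratory's experience, with no measured effect size or tested mechanism. To check it, divide a spare batch, change only the clearing time, and compare the fraction of intact sections per embryo. Do not assume it carries over to older, yolk-poor tissue.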